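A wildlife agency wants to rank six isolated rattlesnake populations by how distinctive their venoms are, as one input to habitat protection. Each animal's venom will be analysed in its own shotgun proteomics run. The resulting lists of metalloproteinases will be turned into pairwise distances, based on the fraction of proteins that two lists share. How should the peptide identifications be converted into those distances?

Start with the distance: D = 1 − (proteins in both lists)/(proteins in either). Crediting one population with a protein found only in the other shrinks D.

That error can occur. For at least one venom metalloproteinase, snakes without the gene still yield its unique peptides. Both carriers and noncarriers then pass a two-peptide threshold, so detection erases their difference.

What differs is degree. Let S be the sequence left after removing shared and never-detected stretches, and let coverage be the fraction of S observed. In that protein's metalloproteinase domain, negatives approach half coverage, while clear positives approach full coverage with far higher counts. Therefore compare coverage and abundance, holding the peptides constant because each responds differently in the instrument. Abundance alone might serve equally well.

Underloading also lowers both measures, so check an abundant relative expected in every snake. Mixed tandem mass tag batches can erase the coverage gap, leaving intensity against same-batch negatives, independently confirmed.

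For these separate runs, score fragmentary, trace evidence as probable absence, verify representative calls by genomic sequencing, and calculate D from the revised lists.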